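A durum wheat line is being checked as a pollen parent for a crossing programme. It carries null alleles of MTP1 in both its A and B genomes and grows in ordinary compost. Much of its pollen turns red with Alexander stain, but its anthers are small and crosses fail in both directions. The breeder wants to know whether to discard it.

Keep the line until you have tested for zinc toxicity. Bread wheat without any MTP1 can become wholly male- and female-sterile in unamended compost, because its nodes no longer keep excess zinc from the flowers. That evidence is narrow and does not establish the same response in durum, so check as follows.

First, restain with iodine just before anthesis. Dead, partly filled pollen can look red in Alexander stain, whereas iodine reveals missing starch. Next, measure anther zinc against wild-type siblings. A roughly threefold excess supports the diagnosis.

The decisive test is to raise new seedlings with very little zinc. Do not simply choose poorer soil, since halving soil zinc leaves bread wheat knockouts without selfed seed. Wash off all adhering compost, set mutants and siblings in equal parts sand and perlite, and supply a balanced feed with only 0.005 µM ZnSO₄ three times weekly through maturity. Leave some of each in compost for comparison.

If fertility returns, raise your crossing parents this way. If sterility persists despite normal anther zinc, investigate other causes.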